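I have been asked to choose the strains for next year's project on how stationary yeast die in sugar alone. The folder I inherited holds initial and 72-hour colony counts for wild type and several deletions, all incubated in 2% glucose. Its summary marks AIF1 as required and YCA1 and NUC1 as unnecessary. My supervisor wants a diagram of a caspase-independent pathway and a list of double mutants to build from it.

The usual move would be to cross off every deletion that failed to protect, but that treats one glucose concentration as representative of all lethal ones. About 10 mM kills as thoroughly as our 110 mM, yet losing YCA1 or NUC1 can be worth nearly three logs of survival only at the lower dose. I could design a year's work around the wrong diagram.

I first need a wild-type curve at 0, 2, 4, 6, 8, 10, 20 and 110 mM, with age, density, temperature and time fixed. I will take the first dose on the plateau, provided colonies remain countable, and rerun the deletions there beside 110 mM.

For each, I will divide final by initial counts, take log10 of mutant over wild-type survival, and compare doses with confidence intervals. I will also check for leftover glucose and stain hits for reactive oxygen and propidium iodide uptake at one hour.

Our background may behave differently, so strain building waits. For now, the summary should say "no protection detected at 2% glucose."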